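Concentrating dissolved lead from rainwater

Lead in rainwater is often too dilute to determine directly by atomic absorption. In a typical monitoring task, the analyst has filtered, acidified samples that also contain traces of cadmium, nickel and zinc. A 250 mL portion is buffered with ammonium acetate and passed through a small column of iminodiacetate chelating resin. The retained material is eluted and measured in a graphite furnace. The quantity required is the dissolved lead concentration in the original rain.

Ordinary blanks and recovery checks are sufficient for this determination. More is needed when a DNA aptamer is supposed to recognise lead, since in weak buffer even unrelated DNA collects divalent cations. In that setting, a magnesium chloride medium and a long wash suppress the background, and a control sequence shows what remains. An iminodiacetate resin contains no DNA and is intended to collect many metals together. The spectrometer distinguishes the elements, so all lead that is retained and released contributes legitimately to the result.

Begin by cleaning a bed of about 1 mL with 10 mL of 2 M nitric acid, followed by ultrapure water. Pass ammonium acetate buffer at pH 5.5 through it until the outflow has the same pH.

Bring the sample to about 0.05 M ammonium acetate and adjust it to pH 5.5 with high-purity ammonia. This adjustment matters most, because the acid used for preservation protonates the chelating groups and weakens uptake. Apply the sample at 1–2 mL per minute, then rinse with 10 mL of buffer and a few millilitres of water.

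Elute slowly with 2 M nitric acid into a 10 mL volumetric flask, filling it to the mark. Determine lead against standards in the same acid. Carry ultrapure water through the entire procedure as well, because contamination from reagents and vessels often sets the detection limit.

The original concentration is (eluate concentration − blank eluate concentration) × eluate volume / sample volume. With these volumes, the enrichment is 25-fold.

Verify each batch with a fortified duplicate, dividing the increase in measured concentration by the concentration added. Recovery within about a tenth of the expected value is a common acceptance criterion. A shortfall should prompt checks of pH, flow rate and completeness of elution. Cadmium, nickel and zinc in the eluate are normal and give no reason to alter the buffer.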